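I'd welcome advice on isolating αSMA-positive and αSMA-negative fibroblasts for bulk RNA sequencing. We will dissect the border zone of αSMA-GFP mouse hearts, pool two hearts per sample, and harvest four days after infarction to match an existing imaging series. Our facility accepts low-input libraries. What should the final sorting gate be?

Before choosing GFP, notice that you would be trusting a promoter to mark every cell in its expected pattern. Transgenes can fall short of that, leaving the cells you meant to exclude in your control. The fly repressor GAL80 does this: some neurons in which it should switch off a transgene keep expressing it, probably for want of enough repressor, and can still drive the measured effect.

For you, the cells slipping through would be myofibroblasts without GFP, and they would shrink your fold changes. If half your fibroblasts express αSMA, expect them to make up around 45% of the dark fraction.

Day 4 green cells are mostly genuine, but the reporter misses roughly 80% of αSMA-positive cells, probably because it lags. Tighter gates cannot find them. Day 10 would work but wouldn't match your imaging, so gate on αSMA antibody. After viability and surface staining, use RNA-preserving fixation and permeabilization, and stain with RNase inhibitors. Collect antibody-positive cells and cells negative for both antibody and GFP. Pilot RNA quality with fixation-compatible kits, and confirm that the negative fraction is low in Acta2 before sequencing.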